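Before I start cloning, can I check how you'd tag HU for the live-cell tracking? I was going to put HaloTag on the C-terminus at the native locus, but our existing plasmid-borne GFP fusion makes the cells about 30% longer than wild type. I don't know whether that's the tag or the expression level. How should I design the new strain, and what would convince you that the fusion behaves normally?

Your plan is the one I'd use. Excess HU from the plasmid is my first suspect for the elongation, although GFP dimerisation or plasmid burden could contribute.

Assuming E. coli, tag hupA, keeping its promoter and replacing the stop codon with a flexible glycine/serine linker of about 10 to 12 residues, followed by HaloTag. Use lambda Red, transduce into a clean background, remove the resistance cassette and sequence the locus.

I'd be convinced by these checks:

1. Doubling time and length distributions match the parent within roughly 5 to 10%, across three cultures in your imaging medium.
2. Nucleoid shape and segregation look normal with a DNA stain.
3. A western blot shows full-length fusion without free HaloTag, ideally at native levels with an anti-HU antibody.
4. The fusion supports growth and morphology in a hupB deletion comparable to the untagged deletion strain. This is the strongest test, because HupB can mask defective HupA.
5. Cells remain normal after labelling and illumination. Start with a few nanomolar JF549 ligand for 20 to 30 minutes, wash well, and titrate for sparse tracks.

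While cloning, compare empty vector, GFP alone and untagged HU in your existing backbone. Elongation with untagged HU implicates dosage.

If the new fusion fails, try a longer linker or tag hupB. HupA-PAmCherry is an established alternative that avoids washing, but gives shorter tracks.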